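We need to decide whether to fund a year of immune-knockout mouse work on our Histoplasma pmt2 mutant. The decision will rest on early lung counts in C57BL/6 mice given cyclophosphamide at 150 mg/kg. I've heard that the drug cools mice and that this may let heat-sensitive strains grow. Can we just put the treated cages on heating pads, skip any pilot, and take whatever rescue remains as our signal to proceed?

Warming is the first thing I would try, but it is not a proven fix, and you need to test your setup. Healthy mice approach 38°C at night, where this mutant barely grows on agar despite normal growth at 37°C. The drug cools them by about 1°C. A pad that restores only half a degree could leave a rescue that you would wrongly credit to immunosuppression.

Confirm the defect with parent, mutant and complemented strains at 36, 37 and 38°C. Then pilot the warming while recording core temperatures day and night, adjusting until treated mice track vehicle controls, including their nightly peak.

Run vehicle, drug and warmed drug groups, recording temperatures throughout. For each, subtract mean log10 mutant burden from mean log10 parent burden. A gap that reopens with warming supports cooling. One that stays closed supports immunosuppression or another drug effect.

Cooling is the better bet at present, although loss of overlapping defenses remains possible. Fund the pilot now, and hold the knockout budget until rescue persists at matched temperatures.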